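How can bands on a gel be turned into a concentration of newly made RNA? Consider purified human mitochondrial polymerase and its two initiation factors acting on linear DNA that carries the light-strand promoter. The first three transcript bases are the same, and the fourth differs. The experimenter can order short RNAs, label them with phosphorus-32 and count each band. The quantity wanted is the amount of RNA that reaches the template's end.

Begin with the label. A transcript started from a 5′-labeled primer carries that primer's label and no other, so counts are proportional to molecules regardless of length. If the denaturing gel retains unused primer, the whole lane represents all the primer supplied. It follows that primed full-length RNA equals total primer concentration × full-length counts ÷ total lane counts.

For that number to reflect promoter output, the primer must start RNA efficiently and at the right position. Three identical bases seem to invite slipping, which suggests shortening or shifting the primer. Yet in this system, with one nucleotide supplied, both changes backfire. The dinucleotide adds surplus copies of the repeated nucleotide, or forms a dead end with the +4 nucleotide. The trimer covering +2 to +4 primes poorly. The trimer covering +1 to +3 primes efficiently and specifically, although the size of any yield advantage in a complete nucleotide mixture remains open.

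Therefore, supply 10 µM labeled +1 to +3 trimer and 500 µM of each nucleotide, stop while product is still accumulating linearly, and apply the formula.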